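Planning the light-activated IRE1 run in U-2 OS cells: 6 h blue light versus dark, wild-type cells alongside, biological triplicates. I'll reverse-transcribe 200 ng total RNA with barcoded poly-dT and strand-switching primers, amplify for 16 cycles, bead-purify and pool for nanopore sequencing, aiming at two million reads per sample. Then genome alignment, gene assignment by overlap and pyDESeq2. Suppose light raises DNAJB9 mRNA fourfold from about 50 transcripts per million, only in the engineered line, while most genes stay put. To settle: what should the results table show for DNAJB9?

Let's start with what we count: reads from polyadenylated RNA that was copied, amplified and assigned to DNAJB9. At 50 transcripts per million and two million reads, we expect roughly 100 reads per dark sample and 400 per illuminated sample. Even if we lose half during processing, 50 versus 200 is ample for detecting a fourfold change in triplicate.

Could amplification or assignment create or hide that difference? Reverse transcription and PCR favour some molecules, particularly short ones, and overlap rules can discard ambiguous reads. But we are comparing the same transcript between identically prepared samples, so these biases should largely cancel. To erase the induction, recovery would have to fall about fourfold specifically in the illuminated engineered cells. Sixteen cycles from 200 ng gives us little reason to expect that, and because most genes stay put, pyDESeq2 has a sound basis for normalisation.

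Could blue light itself supply the signal through cellular stress? We would then expect DNAJB9 to rise in illuminated wild-type cells too, which it does not. If the engineered IRE1 did nothing, we would see similar light and dark counts in both lines. Instead, we have selective induction of an established target of XBP1s, the transcription factor produced through IRE1-mediated splicing.

We should therefore see DNAJB9 clearly upregulated in the engineered light-versus-dark comparison, with a log2 fold change near +2 and an adjusted p-value very likely well below 0.05. The wild-type comparison should be near zero and nonsignificant, and a line-by-light interaction term should also be near +2.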